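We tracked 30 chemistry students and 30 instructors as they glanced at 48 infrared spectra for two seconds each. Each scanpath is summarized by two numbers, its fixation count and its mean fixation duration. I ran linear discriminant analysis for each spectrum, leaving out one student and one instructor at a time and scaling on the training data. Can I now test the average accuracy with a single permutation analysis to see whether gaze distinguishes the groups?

Yes, you can. Repeating an analysis across fitting seeds matters when the features come from randomly initialized models, such as hidden Markov models, because label shuffling cannot show how refitting would change them. Your counts and durations are measured directly, so that source of variation is absent.

Shuffle group membership among people 2,000 times, rerunning the cross-validation and averaging over spectra each time. Use p = (1 + b)/2,001, with b the number of shuffled averages matching or beating yours. Check that shuffled accuracy sits near 50%, then report the result.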